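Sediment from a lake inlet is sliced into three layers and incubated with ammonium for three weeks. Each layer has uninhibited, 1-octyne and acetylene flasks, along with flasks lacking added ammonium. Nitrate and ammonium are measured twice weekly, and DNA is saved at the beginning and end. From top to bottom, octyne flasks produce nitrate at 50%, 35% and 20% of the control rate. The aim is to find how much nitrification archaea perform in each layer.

Nitrate made under octyne comes from archaea plus any bacteria that remain active. Let the uninhibited rate be T, the archaeal share a, and the surviving fraction of bacterial activity f. Without growth, unaffected archaea supply aT and bacteria supply f(1 − a)T. Dividing their sum by T gives

R = a + f(1 − a), so a = (R − f)/(1 − f).

Thus R is only a ceiling on a. A constant 5% share would produce this whole profile if f were about 0.47, 0.32 and 0.16.

Separating two unknowns requires another observation, which growth supplies. Each group oxidizes ammonium C at

r = f × vmax × B × C/(K + C),

where B is cell density, vmax the maximum cellular rate and K half-saturation. With yield Y and decay k,

dB/dt = Y × r − k × B.

If bacteria grow only this way, they cannot multiply when f is zero. Rising bacterial amoA under octyne therefore reveals incomplete inhibition.

Quantify both groups' amoA, then fit genes and nitrate across treatments, layer by layer. Fix f at one without inhibitor and zero with acetylene, and estimate bacterial f under octyne. Integrating the uninhibited rates gives the shares.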